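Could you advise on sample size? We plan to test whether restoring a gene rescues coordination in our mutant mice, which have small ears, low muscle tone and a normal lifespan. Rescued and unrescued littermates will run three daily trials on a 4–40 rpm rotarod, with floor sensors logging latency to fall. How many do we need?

That depends on what fills those seconds. When a second trait adds to a score, the group with more of it gets undeserved credit. In brain imaging, a group can seem to adapt less to repeated stimuli merely because its signal dips less after each one.

Your timer keeps running while a mouse clings and rotates. If rescue improves only holding on, you could report restored coordination, however many mice you use.

Stopping at the first rotation could erase that real benefit. Instead, record the first full passive rotation, the fall and the rotation count in every trial. A gain before rotation fits better coordination, while one afterwards suggests ability or motivation to hold on. Run a pilot this way, and calculate your sample size from the between-mouse variation in walking time.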